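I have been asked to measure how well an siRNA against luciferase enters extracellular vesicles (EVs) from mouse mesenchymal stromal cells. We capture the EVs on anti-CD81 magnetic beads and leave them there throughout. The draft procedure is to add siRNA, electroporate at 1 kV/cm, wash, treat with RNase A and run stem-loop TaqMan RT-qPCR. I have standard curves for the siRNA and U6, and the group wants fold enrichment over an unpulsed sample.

What will be in my unpulsed tube? Antibody beads adsorb small RNA, and some bound duplex survives washing and RNase A. With loaded cargo L and background B, I would measure roughly (L + B)/B. A large B gives a ratio near one even when loading works. Extra enzyme helps little and extra washes lose EVs, so I must block the beads before they meet the siRNA.

1. I will resuspend the washed EV-beads in half the final volume of electroporation buffer, add poly(A) carrier RNA to 25 µg/mL and wait 5 minutes at room temperature. The carrier can stay in with our assay.
2. I will add the remaining buffer, then siRNA to 10 ng/µL.
3. After checking buffer alone for arcing, I will compare short pulses at 0, 1 and 3 kV/cm, since the highest may load more. In 0.2 cm cuvettes, that means 0, 200 and 600 V.
4. Samples will go promptly into 5 mM EDTA and rest on ice for 45 minutes.
5. I will wash once magnetically with 200 µg/mL RNase A in Tris-EDTA, then rotate in fresh RNase solution for 20 minutes at room temperature.
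6. I will extract half immediately and freeze half in that solution at −20 °C for three days. Freezing lowers background but may cost half the U6.

For samples blocked and stored alike, enrichment is E_siRNA^ΔCt_siRNA divided by E_U6^ΔCt_U6. E is the amplification factor per cycle, and ΔCt is unpulsed minus pulsed.

These amounts rest on narrow evidence with a miRNA mimic, so I need to see blocking lower my unpulsed signal and enrichment rise with field. I will include EV-free beads with a spike-in, expecting them to overstate adsorption, and detergent plus nuclease to distinguish enclosed RNA from resistant aggregates.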